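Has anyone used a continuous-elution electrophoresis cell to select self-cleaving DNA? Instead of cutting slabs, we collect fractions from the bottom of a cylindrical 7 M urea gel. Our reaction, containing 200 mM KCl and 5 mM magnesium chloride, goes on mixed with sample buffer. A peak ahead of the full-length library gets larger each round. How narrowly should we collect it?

Elution time reflects shape as well as length. Carried-over salt can keep intact guanine-rich strands compact in urea, so even a narrow product fraction may enrich non-catalysts. Before every run, chelate the magnesium with twofold EDTA, precipitate with ethanol, and wash with 70% ethanol. Dissolve in 7 M urea with EDTA, adding no salt, heat at 90 °C for five minutes, and load instantly, as refolding takes only minutes. Test your present peak by desalting, heating and immediately rerunning it against standards. Anything now migrating at full length was never cleaved.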